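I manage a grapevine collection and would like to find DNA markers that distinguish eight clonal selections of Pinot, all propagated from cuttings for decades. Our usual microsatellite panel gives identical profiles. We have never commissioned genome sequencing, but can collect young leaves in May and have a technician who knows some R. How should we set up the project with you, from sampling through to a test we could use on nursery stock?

I'd sequence all eight clones, find the somatic mutations that separate them, and turn those into a small PCR panel. Microsatellites sample too little of the genome to catch these rare differences.

- In May, collect young leaves from three well documented vines per clone, keeping each separate. Freeze about 100 mg per tube, with spares, and extract with a plant kit or CTAB plus PVP.
- Order PCR-free, 150 base paired-end Illumina sequencing at about 50x, or 25 to 30 Gb per vine. Depth matters because many mutations occupy only one cell layer. On a tight budget, sequence two vines per clone.
- I can write scripts for your technician to align reads to PN40024 with BWA, call variants with Mutect2, and filter in R. You'll need a Linux server, or the provider can run the first two steps.
- Choose five to ten variants per clone, present in all its vines and absent from the others. Validate them blind on additional vines by amplicon sequencing.
- Convert the best two or three into KASP assays, keeping amplicon sequencing for variants with low read fractions.

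Validate on the tissue you'll test in the nursery, since leaves and dormant wood differ in their cell layer makeup. If two clones remain inseparable, try long reads to find transposon insertions, and check their records for a shared origin.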